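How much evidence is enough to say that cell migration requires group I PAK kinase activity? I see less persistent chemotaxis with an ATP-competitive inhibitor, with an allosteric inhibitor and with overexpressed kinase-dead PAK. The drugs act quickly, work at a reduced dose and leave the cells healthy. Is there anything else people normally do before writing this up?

Yes, find out whether the defect survives PI3K inhibition. All three of your treatments leave inactive PAK available to bind GTPases and partners. The working model in fibroblasts is that it builds up as a scaffold and provokes enough PI3K signalling to drown out external cues. That gain of function is on target, starts quickly and can persist at lower doses, so it would pass all your controls. Findings vary among labs, so test it in your system as follows.

1. Compare PAK inhibitor with vehicle at your usual dose and timing. Measure phospho-AKT relative to total AKT, score cortactin rings in at least 100 cells per replicate, and measure spreading. Higher phospho-AKT, extra rings or changed spreading are warning signs. Some cancer lines show lower phospho-AKT, but that cannot exclude local PIP3 patches, so continue either way.
2. Set up vehicle, PAK inhibitor, PI3K inhibitor and the combination, each with and without a gradient. Try 10 µM LY294002, and add drugs an hour before tracking.
3. Divide net displacement by path length over equal durations to get persistence. For each treatment, subtract persistence without the gradient from persistence with it.
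4. Make sure this response survives LY294002 alone, because otherwise the test is uninformative. Then compare the PAK inhibitor's effect with and without LY294002.
5. Repeat the first measurements under co-treatment to verify that any excess signalling is gone. Confirm that PAK remains inhibited, and adjust doses if necessary.

Recovery, which can occur in fibroblasts, means that the response can operate without PAK catalysis while PI3K is inhibited. Partial recovery suggests that PI3K explains some of the loss. A remaining deficit against LY294002 alone supports your claim without proving it.

LY294002 is imperfectly selective, and speed and alignment need separate analysis. If you can, also deplete PAK1 and PAK2. An effect of inactive PAK should be missing after depletion alone, and depletion should blunt the drug.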